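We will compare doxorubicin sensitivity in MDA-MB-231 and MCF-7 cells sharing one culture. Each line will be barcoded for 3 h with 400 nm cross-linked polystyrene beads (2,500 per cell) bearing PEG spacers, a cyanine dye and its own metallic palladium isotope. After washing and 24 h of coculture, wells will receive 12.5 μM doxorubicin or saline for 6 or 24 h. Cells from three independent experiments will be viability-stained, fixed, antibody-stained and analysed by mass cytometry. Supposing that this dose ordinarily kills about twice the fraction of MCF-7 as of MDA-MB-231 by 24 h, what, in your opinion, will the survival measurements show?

Let's follow one cell through the experiment. For three hours it takes up beads and packs them into endosomal compartments. Could that cargo kill it or slow its growth? Each bead occupies about 0.03 femtolitres, so even if all 2,500 get in, we have filled roughly 4% of a two-picolitre cell. Cross-linked polystyrene does not dissolve, PEG softens its contact with membranes, and the palladium is bound metal, with little reason to release a toxic dose of ions. To erase a twofold difference, the beads would have to harm or sensitise one line substantially and selectively. That seems unlikely, and our saline wells carry the same cargo, so they reveal any baseline loss.

Next our cell is washed, settles among its neighbours and probably divides once or twice before harvest. Each division roughly halves its barcode, which should still leave plenty of palladium to identify it.

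Then doxorubicin arrives, enters the nucleus and poisons topoisomerase II. At six hours our cell is signalling DNA damage, but its membrane is generally intact, so we score it alive. By 24 hours it may be leaky and detaching. We therefore collect the medium along with the attached cells, and staining before fixation records the state it had reached.

We should see high viability with saline, little change at six hours, and clearly poorer MCF-7 survival at 24 hours, with about twice the drug-induced dead fraction. If 20% of MDA-MB-231 die, for illustration, we expect roughly 80% survival against 60% for MCF-7.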